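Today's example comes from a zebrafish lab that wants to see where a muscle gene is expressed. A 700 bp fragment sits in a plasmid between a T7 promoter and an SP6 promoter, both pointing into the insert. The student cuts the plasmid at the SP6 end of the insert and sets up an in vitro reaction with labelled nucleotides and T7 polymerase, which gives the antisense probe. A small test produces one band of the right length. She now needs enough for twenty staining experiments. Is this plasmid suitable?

You may hesitate when you see two promoters facing each other, so let us recall when that matters. In one-tube dsRNA synthesis, T7 polymerase starts from both ends of the same target. Yield falls severalfold, probably because the opposing enzymes get in each other's way. For that job, we would build outward-facing promoters, each with its own copy of the target.

Now look at what went into this student's tube. She added only T7 polymerase, and T7 polymerase does not recognize the SP6 promoter. Transcription therefore runs in a single direction, with no oncoming traffic. What counts is whether both promoters are active on the same molecule.

So yes, the plasmid is suitable. She should confirm complete linearization, scale up the run-off reaction, remove the template with DNase, purify the probe, and check it on a denaturing gel. For a sense control, she cuts at the other end and uses SP6 polymerase in another tube. She should not borrow the RNase T1 trimming step from dsRNA work, because it would digest her single-stranded probe.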